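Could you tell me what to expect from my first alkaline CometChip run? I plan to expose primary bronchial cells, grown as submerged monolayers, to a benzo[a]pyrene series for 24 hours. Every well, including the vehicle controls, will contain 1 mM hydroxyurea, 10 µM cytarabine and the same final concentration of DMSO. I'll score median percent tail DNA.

Solvent is what people usually ask about, but yours is constant and can't create a dose trend.

Your controls do contain two repair inhibitors, and a baseline that generates the signal can conceal a response. That requires the inhibitors to cause appreciable damage by themselves. At your concentrations they do so in bronchial cultures differentiated at the air-liquid interface, which is why those are started at 0.25 mM and 2.5 µM.

You are using monolayers, however, and they tolerate the standard pair. Expect modest background, with tail DNA rising above it at effective doses as repair intermediates are trapped, though the response may plateau quickly. Keep 1 mM and 10 µM throughout the exposure, and compare each dose with vehicle as planned.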